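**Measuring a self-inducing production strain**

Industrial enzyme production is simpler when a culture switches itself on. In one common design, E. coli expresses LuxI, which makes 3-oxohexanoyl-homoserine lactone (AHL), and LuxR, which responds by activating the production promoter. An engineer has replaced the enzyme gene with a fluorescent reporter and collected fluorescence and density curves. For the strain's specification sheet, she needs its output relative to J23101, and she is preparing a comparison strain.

The comparison strain should lack LuxR. Simply placing J23101 in the complete circuit would expose it to LuxR and AHL together, a combination that can repress it. As AHL accumulated, the denominator could shrink and make the production promoter look stronger than it is. Withholding inducer is no solution when the cells make their own, but AHL alone does not cause this repression.

Build the reference with the test construct's backbone, reporter, ribosome binding site and promoter–reporter junction. For each strain, average S = (dF/dt)/OD over exponential growth, using background-subtracted fluorescence F and optical density OD. Report S(test)/S(LuxR-free reference) as Relative Promoter Units, and state the reference's LuxR and AHL status.

Removing LuxR also removes a burden, which can be as large as about twofold on a medium-copy plasmid. Measure it separately by comparing J23101 with and without the cassette in AHL-free cells lacking LuxI.

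Support for the repression comes from a narrow range of conditions. To check locally, add AHL to that same pair and look for a decline confined to the LuxR strain, with a PlacIQ control remaining steady.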